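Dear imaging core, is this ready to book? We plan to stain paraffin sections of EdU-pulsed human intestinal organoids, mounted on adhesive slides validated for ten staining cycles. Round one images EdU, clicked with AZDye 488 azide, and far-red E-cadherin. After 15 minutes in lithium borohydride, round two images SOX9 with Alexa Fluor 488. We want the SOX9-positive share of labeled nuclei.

Losing such small sections is the usual worry, but two rounds are well within what your slides tolerate. My concern is that the second measurement assumes the first has been wiped away. Detectable traces can be much tougher than their treatment suggests. Spiders kept for years in room-temperature ethanol can still yield readable RNA, probably because dehydration slows its decay and because fragments suffice.

Here, any surviving green would sit in nuclei, exactly where you expect SOX9, and inflate your percentage. Clicked AZDye 488 stays strong through repeated borohydride in mouse paraffin tissue, even though similar dyes on antibodies fade. The reason is unknown, and for organoids I can only suspect the same.

Please revise the order before booking. Image SOX9, bleach at 1 mg/mL for 15 minutes, verify a dark channel, and click last, since earlier borohydride should leave the reaction unimpaired. Alternatively, move SOX9 to a well-separated color and leave green to EdU from the click onward.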